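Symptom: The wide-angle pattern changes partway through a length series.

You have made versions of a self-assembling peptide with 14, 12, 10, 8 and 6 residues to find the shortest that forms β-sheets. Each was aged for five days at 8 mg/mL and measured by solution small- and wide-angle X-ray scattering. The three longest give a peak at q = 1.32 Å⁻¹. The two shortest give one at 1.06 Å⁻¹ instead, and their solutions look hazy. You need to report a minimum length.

Possible cause: The short peptides may form β-sheets that pack differently. Reflections depend on the whole lattice, and obliquely packed strands could remain 4.8 Å apart without giving that peak. Reporting ten residues now could overestimate the minimum.

What to do:

1. Calculate d = 2π/q. Your spacings are 4.8 and 5.9 Å, which indicates changed packing. The latter may be the distance between stacked sheets, even though it is below the usual 8–12 Å.
2. Run amide I infrared spectroscopy in D₂O, which is the deciding test. First remove trifluoroacetate, which absorbs in this region. Match concentration, acidity, counterion and age to the scattering samples, since assemblies can reorganize over days. Repeat the scattering if you change the counterion. A strong, narrow band near 1620 cm⁻¹ supports β-sheets, even alongside a disordered component near 1650 cm⁻¹.
3. Check for fibrils by cryo-electron microscopy and small-angle scattering. A peptide that has failed to assemble should show no β-sheet band, no fibrils and negligible scattering.
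4. Fit the small-angle curves with an elliptical cylinder model and compare cross-sectional areas, πab, where a and b are the semiaxes. Larger areas, bundling, phase separation or a sharp peak at a spacing of about 2 nm are supporting signs of altered packing.

What to report: If spectroscopy and imaging confirm β-sheet fibrils, count those peptides as differently packed β-sheets and offer stacking as a tentative assignment. If the six-residue peptide qualifies, the minimum is six or fewer. If the infrared band is absent, consider other conformations, because a 5.9 Å peak does not prove β-structure.

With wide-angle data alone, write that the pattern indicates different packing, possibly reflects sheet stacking and does not exclude β-sheets. Avoid "no detectable β-sheet order."

The evidence comes from few peptide families. Oblique packing and the stacking assignment rest on analogy, so test them by diffraction from aligned samples if your argument depends on them.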